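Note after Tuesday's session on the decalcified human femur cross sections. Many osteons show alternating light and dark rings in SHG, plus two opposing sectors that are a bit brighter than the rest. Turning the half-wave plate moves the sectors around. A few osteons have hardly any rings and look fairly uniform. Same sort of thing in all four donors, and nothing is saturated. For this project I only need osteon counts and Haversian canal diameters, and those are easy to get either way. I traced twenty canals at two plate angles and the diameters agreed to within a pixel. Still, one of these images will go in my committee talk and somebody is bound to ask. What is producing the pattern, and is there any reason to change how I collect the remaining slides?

This is normal polarization-dependent SHG from lamellar collagen, and I don't need to change anything, since canal diameters agree at both angles.

- The rings arise because fibril orientation changes between lamellae. Fibrils lying in the section plane are bright, while those pointing along the beam are dim.
- The sectors appear where the circumferential fibrils line up with the laser polarization, so they rotate by twice the plate angle.
- The uniform osteons probably have similar fibril orientation in successive lamellae, a recognized osteon type.

I'll keep one recorded plate angle for the remaining slides and make sure I count the dim osteons too. For the talk, I'll mark the polarization direction and keep a backup slide of one field at plate angles 45° apart.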